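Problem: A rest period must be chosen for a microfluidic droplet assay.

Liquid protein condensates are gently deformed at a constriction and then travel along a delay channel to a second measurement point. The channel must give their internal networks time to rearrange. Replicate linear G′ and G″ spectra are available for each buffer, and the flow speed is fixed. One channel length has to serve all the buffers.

Likely trap: Sizing the channel from the inverse G′/G″ crossover frequency can leave it severalfold to over tenfold too short. Condensates often have a fast conformational mode and a slow network mode. When the fast mode's viscosity exceeds about a quarter of the slow one's, even a single tidy crossing lies nearer the fast time. It may also point to the wrong buffer as slowest.

Procedure:

1. Express frequencies in rad/s, using ω = 2πf.
2. For each buffer, fit both moduli in one calculation to G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²], where i is 0 or 1. Share the viscosities ηᵢ and times τᵢ, keep them nonnegative, and require τ₀ < τ₁. Use logarithmic or error-weighted residuals and several initial guesses. This step matters most.
3. Test simpler models by their residuals and an information criterion. If τ₀ cannot be distinguished from zero, fix it there, leaving η₀ω in G″. Use one mode where it is adequate.
4. Bootstrap over replicates, since the standard error of τ₁ can approach 50%. Extend the sweep downward if τ₁ is poorly constrained or 1/τ₁ lies below the measured range.
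5. Check η₀ + η₁ against low-frequency G″/ω and, approximately, against viscosity from bead tracking. Disagreement with photobleaching recovery alone does not invalidate the fit, because binding can limit recovery.
6. Record τ₁, τ₀ and η₀/η₁, treating buffers that differ by less than their uncertainty as unresolved.
7. Design around the largest plausible τ₁. Slow-mode stress decays as exp(−t/τ₁), so a length of droplet speed × 3τ₁ leaves about 5% of it.

Limits: A crossover time alone supplies only a lower bound on τ₁ under this model. Gels, rapidly aging droplets and samples with broad spectra may have no single reconfiguration time, so test their recovery directly at several delays.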